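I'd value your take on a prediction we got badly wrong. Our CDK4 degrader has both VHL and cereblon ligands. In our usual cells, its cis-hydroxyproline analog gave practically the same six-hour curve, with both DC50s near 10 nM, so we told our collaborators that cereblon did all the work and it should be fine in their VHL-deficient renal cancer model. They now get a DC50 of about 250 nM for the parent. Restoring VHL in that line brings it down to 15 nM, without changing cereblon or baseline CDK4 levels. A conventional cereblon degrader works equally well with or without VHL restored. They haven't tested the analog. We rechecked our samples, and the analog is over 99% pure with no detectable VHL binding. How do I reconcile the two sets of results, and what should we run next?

Most likely, VHL contributes in your cells too, and the analog hid it. Inverting one stereocenter can raise intracellular exposure, letting the cereblon arm make up for the lost VHL activity, so overlapping curves can't show that VHL is idle. The VHL restoration is stronger evidence because the molecule stays the same. Alternatively, either ligase is enough in your cells, while your cereblon arm is inefficient where cereblon is scarcer, even though an optimized conventional degrader copes.

Send them the analog and run it beside the parent, with and without restored VHL, at six hours using the same stocks. Without VHL, both can use only cereblon, so a matched pair should overlay near 250 nM. A clearly more potent analog has a VHL-independent advantage. That needn't be exposure, so check cereblon engagement by NanoBRET in live and lysed cells, bracketing six hours. Equal lysed IC50s with a lower live IC50 for the analog suggest greater intracellular availability. Compare stability too.

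Excess free VHL ligand should push the parent back toward 250 nM in restored cells. If the analog also improves with VHL, restoration is acting indirectly, perhaps through HIF-dependent changes in uptake or efflux. The conventional degrader makes this less likely, but I'd then measure intracellular compound.

Meanwhile, test the parent in your cells with VHL knocked out, or blocked by 20 µM VH298 with a VHL-only degrader confirming the blockade. If potency and degradation rate hold, cereblon really is enough there. In that case, blot cereblon in your cells and theirs on one gel. Raising it in the VHL-deficient line should restore potency if abundance is limiting.

Tell your collaborators now that the prediction overreached. The conventional degrader, if it suits their CDK4 question, is the better tool for that model.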